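When you stage young tobacco buds, unfused carpels do not identify the anther stage. The standard Koltunow table puts unfused carpels at stage −6 and the tapetum at stage −5, so you would expect an open pistil to mean no tapetum yet. In Nicotiana tabacum cv. Xanthi grown at 23 °C with 9-hour days, however, the inner tapetum forms while the carpel tips are still unfused. It can appear roughly two days before they fuse.

In sections, buds with close but unfused tips show distinct sporogenous cells and an inner tapetum, but no outer tapetum.

Carpels stay unfused while the anthers advance from stage −7 to −5. This slow closure is the likely reason for the mismatch, although cultivar, lighting or counting the inner layer alone as tapetum could also explain it. Whether the overlap holds in other cultivars or growth conditions isn't established, so check before trusting the carpel marker there.

Whatever the cause, start by scoring the anthers and pistil separately within each bud. Record carpel fusion, inner tapetum and outer tapetum as three separate characters. Take a surface cast and then section the same specimen, because tips can look joined before they are anatomically fused, though this rests on a single pistil.

To order buds along a common scale, start with pistil length or estimated age. For age, use the plastochron index with a plastochron (the interval between successive flowers) for each position in the cyme, obtained from daily corolla measurements on separate plants. Calibrate under your own conditions, because development from early carpel primordia to anther meiosis can take roughly two to three times as long with 9-hour days as in continuous light.

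Either scale is working if the stages you see in sections fall in order across the series. Neither is established as a way to pinpoint inner tapetum onset. Around that point, pistil length stays near 0.6 mm and neighbouring age estimates overlap, so you still need to examine the anthers.

Before collecting by carpel appearance, section about ten buds from several plants, with pistils spanning roughly 0.5–1.5 mm, including several with nearly closed tips. If the tapetum appears only with fusion, the usual carpel marker is adequate for your material. If any bud with unfused carpels has an inner tapetum, stage the anthers directly.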